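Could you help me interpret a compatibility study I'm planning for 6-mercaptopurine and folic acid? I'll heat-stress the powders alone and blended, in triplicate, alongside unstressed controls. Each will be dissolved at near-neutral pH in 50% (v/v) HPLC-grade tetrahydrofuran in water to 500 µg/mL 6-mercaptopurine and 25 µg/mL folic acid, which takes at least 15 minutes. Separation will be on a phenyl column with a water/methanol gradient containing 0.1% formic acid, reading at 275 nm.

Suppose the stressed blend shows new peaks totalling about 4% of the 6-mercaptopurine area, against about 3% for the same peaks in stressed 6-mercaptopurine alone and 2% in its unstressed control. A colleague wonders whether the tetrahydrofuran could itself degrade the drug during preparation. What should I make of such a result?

Let's follow a 6-mercaptopurine molecule. In the oven it sits in a dry crystal, fairly well protected. Then we dissolve it, and for at least 15 minutes, plus the autosampler wait, its oxidisable sulfur is exposed, partly as reactive thiolate. HPLC-grade tetrahydrofuran is usually unstabilised and accumulates peroxides in air, so our molecule can become disulfide, sulfinate or sulfonate, the very products we might blame on heat.

Is there enough oxidant? We have about 3 mM drug, so 2% is roughly 60 µM. Just 10 ppm of peroxide in the tetrahydrofuran, counted as hydrogen peroxide, supplies roughly 130 µM after dilution. That is plausible for an opened bottle. Nor can we simply subtract the control, because oxidation continues with waiting time, and samples prepared or injected later could gain another percentage point.

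At the detector, our molecule absorbs fairly weakly, since its maximum lies near 325 nm. Products absorbing better at 275 nm will look inflated, so these area percentages are not percentages of drug lost.

We therefore shouldn't read 4% versus 3% as incompatibility. Your colleague is probably right, and the 2% in unstressed drug points towards preparation, although existing impurities could contribute. Let's test the solvent for peroxides and reinject one unstressed solution over several hours, alongside one freshly made without tetrahydrofuran, for example in a little DMSO diluted with degassed buffer. If the peaks grow with waiting or shrink with the new solvent, we change diluent and repeat with short, matched waits. Only a blend excess that survives this, beyond what stressed folic acid contributes, suggests an interaction.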